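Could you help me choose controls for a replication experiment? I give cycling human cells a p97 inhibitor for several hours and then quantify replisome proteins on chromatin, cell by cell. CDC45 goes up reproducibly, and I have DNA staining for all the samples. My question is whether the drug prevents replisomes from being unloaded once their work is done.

The natural first move is to compare cell-cycle distributions and, if they agree, conclude that cycling is unaffected. However, a culture frozen in place has the same distribution as one that is moving. About six hours of p97 inhibition appears to come close to that state. Since CDC45 also stays on stalled forks, you would overestimate the unloading defect. Adding EdU at the end shows whether synthesis has dropped, but cannot tell you how far any cell got.

Instead, mark the replicating cells beforehand and follow them. Begin with 10 µM EdU for 20–30 minutes in parallel dishes, and take one for time zero. Remove the EdU thoroughly, then apply inhibitor or vehicle. Sample halfway through, at your normal endpoint, and at the time vehicle cells finish S phase in a pilot run. Stain everything for EdU, DNA and phospho-histone H3.

Express the progress of undivided EdU-positive cells as (mean DNA signal − G1 peak)/(G2 peak − G1 peak). They begin spread across S phase, averaging roughly 0.5, and approach 1 as they finish. Make sure the vehicle cells moved, then compare the change under drug. Record what share of labelled cells reaches 4N or returns to G1 as well.

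Alongside this, compare mitotic fractions and run an endpoint EdU pulse in different dishes. Both readings are likely to fall. Review your gates, because treated G2 cells can have weaker CENPF and smaller nuclei. If you stain MCM7, losing the partly loaded G1 population suggests that few cells are leaving mitosis.

You can argue for failed unloading if the cohort keeps up, synthesis is normal and G2 cells carry excess CDC45. Otherwise, report that stalled and terminated replisomes may both contribute, even in cells of the same DNA content, and seek confirmation through LRR1 or UBXN7 depletion. Arrest outside S phase is only inferred from markers, so rely on what you measure in your line at your concentration.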